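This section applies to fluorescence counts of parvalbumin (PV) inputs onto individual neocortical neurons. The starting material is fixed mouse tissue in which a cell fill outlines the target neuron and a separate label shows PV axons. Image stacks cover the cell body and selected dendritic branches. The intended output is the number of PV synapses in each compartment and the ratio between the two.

1. **Add stains for GABA-A receptor α1 and either synapsin or VGAT.** The customary marker, gephyrin, goes undetected at roughly a fifth to a third of somatic PV synapses, against about a tenth on dendrites. Making it mandatory understates the ratio and favors large boutons. Gephyrin intrabodies do not cure this.

2. **List every PV bouton touching the fill.** These are only candidates, since a bouton can brush one cell while synapsing on its neighbor.

3. **Confirm candidates in 3D.** Require the presynaptic protein inside the bouton and an apposed receptor punctum on the target's surface, starting with a maximum edge-to-edge gap of 0.15 µm. This supplies evidence for both sides of the synapse.

4. **Set size and intensity cutoffs against background, then vary them.** Faint synapses drop out first, so a finding may depend on the cutoff.

5. **Log any gephyrin signal after scoring.** Using it to reject contacts would restore the bias.

6. **Shift the receptor channel and rescore.** The remaining matches estimate false positives from chance apposition.

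7. **Measure detection separately for soma and dendrites.** This is the essential check, because unequal losses distort the ratio and step 6 cannot reveal them. Identify a subset of synapses independently of the postsynaptic stain, ideally by electron microscopy, and find the fraction your rule accepts.

8. **Correct each compartment.** Use corrected count = (confirmed count − false positives)/detection rate. Do not substitute the approximate losses in step 1, which rest on limited evidence and may not fit your cells.

9. **Report total and confirmed contacts by cell and compartment.** Conclusions that differ between them may reflect staining coverage.

The completeness of α1 is unknown, so validate it for confocal work and consider γ2 where subunit composition varies. Gephyrin remains acceptable for dendrite-only counts, with modest undercounting, or for studying the scaffold itself. Other inputs and regions need their own validation.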